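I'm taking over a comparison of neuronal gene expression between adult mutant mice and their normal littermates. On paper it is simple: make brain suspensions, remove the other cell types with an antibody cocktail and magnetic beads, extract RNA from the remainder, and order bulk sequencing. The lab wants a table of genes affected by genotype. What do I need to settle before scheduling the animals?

Two things need settling, and one spare littermate can address both.

First comes cell identity. I can't borrow somebody else's 90% purity, because this separation behaves differently across labs, for reasons unknown. It can let through enough endothelium or oligodendrocytes to put false genotype effects in my table.

I'll compare the final fraction with its starting suspension by RT-qPCR, using Map2 as the neuronal reference. Cldn5 and Pecam1 will track endothelium, Olig2 oligodendrocytes, Kcnj8 pericytes, and Aif1 and Gfap the remaining glia. All should collapse relative to Map2, in which case my protocol stands. Should oligodendrocytes remain, I'll pull them out with anti-O4 beads before applying the cocktail. Should endothelium remain, I'll test CD31 beads on half a suspension, since I can't assume a large improvement. I'd keep them for a clear increase in Ct(Cldn5) − Ct(Map2) with tolerable cell loss.

Second comes quantity. Adult yields run from tens of thousands of cells to millions, across ages and protocols. I'll count mine and measure RNA after whichever depletion I adopt. Anything short of about 100 ng puts both genotypes on MACE-seq.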